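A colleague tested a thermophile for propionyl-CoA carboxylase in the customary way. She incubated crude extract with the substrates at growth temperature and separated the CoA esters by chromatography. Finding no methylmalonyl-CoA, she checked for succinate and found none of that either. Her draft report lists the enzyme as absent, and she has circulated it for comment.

Repeat the incubation with [¹³C]bicarbonate and look for free [¹³C]methylmalonate. In hot extract, the thioester can hydrolyze before it accumulates or reaches the next enzyme, so both of her searches could miss an active carboxylase.

Dry the stopped samples without hot acid, silylate with MTBSTFA, and follow m/z 289 and 290 by GC-MS. Use standards to separate methylmalonate from succinate and to subtract the natural isotope signal at 290. An excess that grows over time, and only when ATP and propionyl-CoA are present, is qualitative evidence of activity. The word "absent" should wait for this test.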